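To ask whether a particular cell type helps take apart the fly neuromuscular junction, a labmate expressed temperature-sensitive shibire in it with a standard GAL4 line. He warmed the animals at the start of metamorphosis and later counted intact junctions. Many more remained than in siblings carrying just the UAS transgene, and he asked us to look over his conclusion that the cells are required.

Intact junctions in these animals can arise from shibire or from the driver stock itself, and UAS-only siblings experience neither effect. For example, repo-GAL4 alone can preserve half or more of postsynapses seven hours into metamorphosis at 29°C. Evidence across stocks is sparse, so he should test his own. He needs to repeat both genotypes alongside driver × background, ahead of any other tissue, and subtract the higher control's arrest frequency from the experimental frequency. Only that excess supports his conclusion, and it may be a small part of the original difference.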